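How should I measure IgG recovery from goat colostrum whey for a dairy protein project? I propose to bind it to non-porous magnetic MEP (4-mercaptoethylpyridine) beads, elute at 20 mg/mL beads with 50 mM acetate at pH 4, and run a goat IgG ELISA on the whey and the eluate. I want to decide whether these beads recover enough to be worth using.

Test two eluents before judging the beads. With rabbit antibody, 50 mM acetate can leave most of it on MEP beads this concentrated, while 0.5 M frees much more at lower purity. Labs' findings disagree, and goat whey needs its own check.

Shake equal loaded portions for ten minutes in each strength, holding both at 20 mg/mL and using pH 4 buffers. Compare ELISA recovery, purity and eluate pH. If 50 mM recovers too little, try two elutions with 0.5 M before reaching for a lower pH.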